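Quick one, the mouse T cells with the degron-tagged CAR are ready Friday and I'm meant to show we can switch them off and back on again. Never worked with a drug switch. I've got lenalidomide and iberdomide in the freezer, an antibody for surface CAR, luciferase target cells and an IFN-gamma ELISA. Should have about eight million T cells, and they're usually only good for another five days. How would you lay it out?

Use iberdomide, since lenalidomide works poorly with wild-type mouse cereblon. Even iberdomide depends on the tag and the protein carrying it, so on Friday spend about a million cells testing vehicle and 1, 10, 30, 100 and 1,000 nM. Stain for surface CAR with a viability dye at six hours and overnight. If nothing drops, you probably need human CRBN or Crbn I391V in the next batch. Dasatinib at 100 nM is a reversible fallback, though it won't validate your degron.

On Saturday, split six million cells into vehicle, continuous drug and washout arms, keeping their usual cytokines. Treat overnight with the lowest dose that gave adequate loss, ideally about 10 nM. After 100 nM or more, a super-degron fusion can return briefly and then fall again despite a second wash. Your CAR may differ, so if it needs that much, carry a lower dose through washout too. On Sunday, wash every arm three times in warm medium and move to fresh plates, returning drug only to the continuous arm. Stain a little at three and six hours to check that any rise holds.

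Stain and start co-cultures on Sunday before washing for the off state, then on Monday and Tuesday for recovery, which may be partial. Use 10,000 targets per well in triplicate at 1:1 and 3:1 CAR-positive cells to targets. After 18 hours, collect supernatant for IFN-gamma and read luciferase, finishing on Wednesday. Include targets alone with and without drug, plus untransduced T cells if available.

Keep drug in the off-state co-cultures, or the CAR can return mid-assay. Expect IFN-gamma to switch off more cleanly than killing, which needs very little CAR.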